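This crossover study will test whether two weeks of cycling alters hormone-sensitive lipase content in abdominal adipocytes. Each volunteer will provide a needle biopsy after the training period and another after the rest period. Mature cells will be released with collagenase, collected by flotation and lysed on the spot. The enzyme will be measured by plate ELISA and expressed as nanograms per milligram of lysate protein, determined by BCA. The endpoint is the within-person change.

All isolation solutions, including the digest, will be made without the customary BSA. Repeated washing can leave enough albumin to rival the scant protein in adipocytes, and BCA counts both. An albumin fraction f would multiply the reported content by (1 − f), so variation between visits could imitate a training effect even with a perfect ELISA.

Because evidence that omission preserves yield is sparse, a pilot specimen will be halved, prepared with and without BSA, and assessed for recovery and residual albumin. Study values will then be compared as paired log ratios.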